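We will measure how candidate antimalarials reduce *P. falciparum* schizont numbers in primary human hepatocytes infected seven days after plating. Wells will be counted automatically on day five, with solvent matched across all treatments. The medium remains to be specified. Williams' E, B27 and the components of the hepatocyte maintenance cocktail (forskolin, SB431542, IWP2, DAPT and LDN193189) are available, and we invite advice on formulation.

Review: Solvent effects, the customary objection, are covered by the matched controls.

The open risk is filling the gap with a package validated against a different endpoint. Keeping cells true to type says little about what will grow in them, and useful components can lose their advantage in company. Here the package preserves differentiation, whereas your statistical power comes from schizonts per control well. Using it would probably lower that number and obscure partial drug effects.

Please specify additives individually, on parasite evidence. For reasons still unsettled, the full cocktail supports schizont number and size poorly, although three of its members help alone. For counts, begin with 10 µM SB431542 or, separately, 5 µM DAPT in serum-free Williams' E plus B27. Start the day after plating, renew daily, and resume after the three-hour inoculation. Any combination should have to outperform both the base and its strongest single component, with donor and sporozoite batch held constant.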